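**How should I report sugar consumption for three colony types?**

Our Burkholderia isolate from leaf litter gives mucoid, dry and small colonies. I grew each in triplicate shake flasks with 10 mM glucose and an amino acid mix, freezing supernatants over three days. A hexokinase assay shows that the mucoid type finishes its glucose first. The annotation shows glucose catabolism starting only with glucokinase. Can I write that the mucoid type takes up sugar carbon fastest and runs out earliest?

**Best answer:** Glucose can almost vanish from a supernatant while most of its carbon stays there as gluconate. Burkholderia can do this without an annotated glucose dehydrogenase, growing on amino acids meanwhile and using the gluconate once glucose is low. Neither of your claims follows yet.

The converted share can run from about 30% to 90% according to colony type, enough to scramble your ranking. Those figures have a narrow basis, so thaw your samples and find your own.

Run a gluconate assay on the whole series and uninoculated medium, and check for 2-ketogluconate. You need close time points around each type's glucose depletion, since day three could miss the peak entirely. Then calculate:

S = glucose + gluconate + any 2-ketogluconate (mM)

Carbon consumed = 6 × [S(0) − S(t)] mmol/L

For instance, zero glucose with 7 mM gluconate would mean just 30% consumed. Graph each compound and S with growth, and use your triplicates to judge when S drops and runs out. Without those assays, report only glucose remaining.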